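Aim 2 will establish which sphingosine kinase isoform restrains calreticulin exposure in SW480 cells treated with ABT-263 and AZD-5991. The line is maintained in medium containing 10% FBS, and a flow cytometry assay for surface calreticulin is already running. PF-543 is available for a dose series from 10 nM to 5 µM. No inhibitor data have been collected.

The primary analysis will use cells rinsed and treated in 5% delipidated FBS, because serum sphingosine-1-phosphate (S1P) may conceal SphK1 inhibition. Ordinary FBS will run in parallel.

Within each medium, enhancement will equal calreticulin with submaximal mimetics plus PF-543 divided by calreticulin with mimetics alone. Enhancement at 100 nM in delipidated serum will support SphK1 inhibition being sufficient under those conditions. A micromolar requirement in ordinary serum alone will leave the isoform unassigned. Since evidence for masking is limited, we will test whether albumin-bound S1P reverses any nanomolar effect.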